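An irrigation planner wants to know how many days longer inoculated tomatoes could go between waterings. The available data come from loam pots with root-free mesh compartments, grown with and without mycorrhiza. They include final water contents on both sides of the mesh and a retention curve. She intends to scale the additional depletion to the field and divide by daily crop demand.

Extra days equal Δθ × L/E, where Δθ is additional depletion, L the equivalent soil depth affected and E daily demand. Any error in Δθ therefore passes straight into the schedule.

Water leaving a compartment meets soil resistance plus contact resistance at the mesh, which can grow as loam dries. Let θ₀ be the moisture expected without mesh. Then:

θcontrol − θfungus = (θcontrol − θ₀) + (θ₀ − θfungus).

At equal outside moisture, the first term belongs to the apparatus. Only the second is a candidate for Δθ.

To obtain θ₀, evaporate replicate saturated, fungus-free 5 cm cores at pot density, with and without mid-height mesh, logging tensiometers 1.25 cm above and below it. Match each pot's outside potential to the upper reading, and convert the lower readings to moisture. Verify that controls follow the mesh cores, allowing for scatter, distance, drying rate and sensor range.

If θfungus matches θ₀, these data justify no extra days, although structural benefits could remain hidden. The supporting evidence is narrow, so field-test any schedule.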